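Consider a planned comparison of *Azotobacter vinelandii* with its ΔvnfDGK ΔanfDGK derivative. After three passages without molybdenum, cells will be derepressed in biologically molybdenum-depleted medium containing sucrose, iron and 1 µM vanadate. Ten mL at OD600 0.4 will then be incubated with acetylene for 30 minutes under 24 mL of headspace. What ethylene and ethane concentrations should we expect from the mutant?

The design removes some sources of a signal and then measures the sum of all sources. Such a sum may hardly move if a remaining source can carry it. A fragment of the protein Alix, for example, touches its partner Gag at two sites, and the pair are still recovered together after a mutation destroys one contact.

What remains here is NifDK. Withholding molybdenum appears to disable it, but the mutant accumulates this protein and retains the genes for the vanadium cofactor, FeV-co, which plausibly occupies it. A prediction of zero would be far too low, and would make a valid result look like contamination.

The size must come from knowledge of this organism, and the evidence is slim. Plan for about the parental rate, 1.6 nmol/min/mL at OD600 1, and the parental ethane fraction, 0.6%.

Headspace ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL.

This gives 25 × 1.6 × 0.4 × 10 × 30 / 24, or 200 ppm ethylene, with about 1.2 ppm ethane. Bracket those values with standards, injecting 50 µL for ethylene and 500 µL for ethane, and use cell-free blanks. Since ethane does not demonstrate an alternative nitrogenase protein, check the deletions by PCR and blot for NifDK, VnfK and VnfG before doubting the culture.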